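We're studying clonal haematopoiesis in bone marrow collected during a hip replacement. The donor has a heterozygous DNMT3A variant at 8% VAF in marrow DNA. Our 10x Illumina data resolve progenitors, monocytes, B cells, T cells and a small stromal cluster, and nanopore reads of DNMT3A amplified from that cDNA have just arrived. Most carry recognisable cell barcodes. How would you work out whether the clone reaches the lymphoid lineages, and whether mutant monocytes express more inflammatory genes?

Your two questions need different call sets. Recognisable barcodes and clean consensuses can still produce enough false mutants to make a lymphoid lineage look involved.

For the lineage question, accept only long reads whose barcode and UMI were jointly assigned to DNMT3A by Illumina. Collapse them by UMI with base-quality weighting, then genotype each cell. If few T cells survive this strict filter, their status is unresolved. Very low expression would mean switching to DNA.

Repeat the calling with barcode matching alone. Compare both results with 2 × VAF × mean(1 − 0.5^n), taking n as each genotyped cell's molecule count. Roughly 8–16% should be mutant, allowing for uneven capture. Raise read and UMI requirements if you are severalfold higher.

If strict calls establish monocytes as carriers, use the barcode-only calls for your inflammatory comparison, and see whether strict calls agree in direction.

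Stroma should be negative, but the strict filter's accuracy is unmeasured, so check surprising survivors in DNA before dropping them. The same caution applies to microglia in cortical dysplasia, where labs still disagree about carrier status.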